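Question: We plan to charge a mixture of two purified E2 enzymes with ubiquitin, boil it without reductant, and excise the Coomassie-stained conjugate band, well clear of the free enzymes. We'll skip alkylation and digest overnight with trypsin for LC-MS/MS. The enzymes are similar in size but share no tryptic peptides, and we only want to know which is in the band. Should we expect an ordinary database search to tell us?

Best answer: People often worry that iodoacetamide adducts mimic ubiquitin's diglycine remnant, but you aren't alkylating.

More interesting is that you're putting a fragile bond through rough treatment, then searching as though it were gone. When material is plentiful, enough often survives to be detected. Ubiquitin on an E2's cysteine, like ubiquitin on serine, can come through boiling, electrophoresis and digestion as identifiable diglycine, despite losses to heat and alkali. Someone mapping sites could miss it by leaving it out of the search.

You, however, are identifying proteins. Any surviving remnant affects the active-site peptide, while all the other peptides still distinguish your enzymes. Expect a clear identification whether that remnant persists or not. Boil, digest and search as usual, and identify each E2 from several unique peptides.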